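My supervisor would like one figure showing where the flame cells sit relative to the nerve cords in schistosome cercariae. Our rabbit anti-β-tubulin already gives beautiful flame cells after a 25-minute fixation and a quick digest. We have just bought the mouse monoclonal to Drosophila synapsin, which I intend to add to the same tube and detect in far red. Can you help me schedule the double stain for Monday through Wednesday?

Build the schedule around synapsin, because the more fragile target decides the preparation. A Proteinase K digest can leave your flame cells looking perfect while the nerve channel fades, probably from epitope damage. Leave it out.

On Monday, vigorously combine equal volumes of live larvae in suspension and 8% formaldehyde made in artificial pond water. Extend fixation to 2 hours. Wash in PBSTx, which is 0.3% Triton X-100 in PBS, then replace the digest with 20 minutes of 1% SDS in PBS, unchilled. Wash again and block for 2 hours (PBSTx, 5% horse serum, 0.45% fish gelatin, 0.05% Tween-20). Leave both primaries on overnight at 4 °C.

On Tuesday, wash for upward of 2 hours and add both secondaries at 1:400, again overnight at 4 °C.

On Wednesday, wash, mount and inspect far red first, judging success by the neuropil and cords. Tubulin may now label nerves too, since digestion often suppresses that signal. I can't promise how your rabbit antibody will behave undigested, so carry a tubulin-only tube through your old procedure for reference.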